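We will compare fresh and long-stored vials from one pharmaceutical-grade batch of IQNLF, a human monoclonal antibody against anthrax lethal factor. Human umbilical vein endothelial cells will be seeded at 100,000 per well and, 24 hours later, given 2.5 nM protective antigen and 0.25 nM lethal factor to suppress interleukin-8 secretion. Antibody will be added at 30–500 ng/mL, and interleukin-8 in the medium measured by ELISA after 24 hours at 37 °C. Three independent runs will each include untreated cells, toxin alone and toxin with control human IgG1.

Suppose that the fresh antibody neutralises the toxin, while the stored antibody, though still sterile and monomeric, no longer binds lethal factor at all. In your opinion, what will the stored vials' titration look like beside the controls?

The readout depends on a short chain of events. Protective antigen delivers lethal factor into the cells, lethal factor interrupts MAP kinase signalling, and interleukin-8 output falls. An antibody restores that output by binding the toxin before it acts. The range of 30–500 ng/mL corresponds to roughly 0.2–3.3 nM IgG, or about one to thirteen molecules per lethal factor, which is a sensible span for seeing rescue by the fresh material. An antibody that cannot bind leaves the active toxin concentration unchanged at every dose.

One possible complication is that the stored preparation could stimulate interleukin-8 secretion itself and so imitate neutralisation. The usual causes would be endotoxin, microbial growth or aggregates. This material is pharmaceutical grade, sterile and monomeric, and it comes from the same batch as the fresh vials. Even at a rough allowance of one endotoxin unit per milligram, the top dose would supply only 0.0005 units per millilitre, far below what normally activates these cells. Excipients will also be diluted thousands of times. Stimulation large enough to offset the toxin is therefore very unlikely.

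Nonspecific protection by the IgG is no more persuasive. Resting umbilical vein endothelial cells have little in the way of activating Fc receptors, and an antibody that does not bind lethal factor cannot form immune complexes with it. The added protein is also negligible beside that in ordinary culture medium. The control IgG1 would reveal any general immunoglobulin effect.

The stored vials should therefore give a flat titration from 30 to 500 ng/mL, overlapping toxin alone and toxin with control IgG1 within assay scatter, and lying below the untreated cells. The readings need not be zero, since suppression may be incomplete. Fresh antibody should give a dose-dependent rise towards the untreated level, whereas the stored antibody will yield no EC50 and should be reported as having no detectable neutralising activity up to 500 ng/mL.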